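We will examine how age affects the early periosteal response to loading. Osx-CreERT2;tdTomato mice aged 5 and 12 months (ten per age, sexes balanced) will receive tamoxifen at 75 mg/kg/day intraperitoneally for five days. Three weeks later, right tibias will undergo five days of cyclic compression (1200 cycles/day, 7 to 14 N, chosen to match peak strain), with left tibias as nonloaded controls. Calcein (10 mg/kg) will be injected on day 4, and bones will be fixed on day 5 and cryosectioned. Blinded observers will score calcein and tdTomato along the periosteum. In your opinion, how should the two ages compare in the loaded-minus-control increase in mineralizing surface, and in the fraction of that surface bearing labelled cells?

The reagent I would think hardest about is tamoxifen, because it acts on bone estrogen receptors as well as activating Cre. Your dose can alter bone turnover, and some structural effects may outlast the drug. However, three weeks allows most of it to clear, both ages receive it, and the opposite tibia accounts for systemic shifts in baseline formation. To reverse your comparison, it would need a large, lasting and age-specific effect on load responsiveness. That seems unlikely in the adult periosteum. The washout also limits fresh recombination during loading, so red cells should mainly be previously labelled cells and their descendants.

Calcein binds exposed mineral as well as active formation fronts, and a day 4 injection catches only the beginning of the response. Background labelling should largely subtract out between limbs, while any delay in older mice is part of the early response you want to measure. Keep the sections undecalcified and the periosteum attached, since decalcification removes calcein and stripping removes the red cells.

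I expect loading to increase mineralizing surface at both ages, with a smaller loaded-minus-control increase at 12 months despite matched strain. The fraction of that surface bearing tdTomato cells should be high and broadly similar at both ages, because such early formation draws mainly on resident Osx-lineage cells and their progeny. The older mice should therefore activate less surface while using much the same lineage. A smaller response at day 5 could reflect slower onset as well as lower eventual output.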